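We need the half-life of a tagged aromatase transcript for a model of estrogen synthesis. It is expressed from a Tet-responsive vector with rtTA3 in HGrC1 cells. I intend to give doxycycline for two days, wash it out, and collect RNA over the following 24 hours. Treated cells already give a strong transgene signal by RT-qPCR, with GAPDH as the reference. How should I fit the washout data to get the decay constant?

A decay fit requires transcription to stop, and here it probably will not. HGrC1 carries tTA from its Tet-Off immortalization. As doxycycline clears, rtTA3 leaves your promoter and tTA reoccupies it. Continued synthesis could make a short-lived message appear very stable.

First confirm your stock's engineering history, and test parental cells with a Tet-responsive reporter lacking rtTA. Strong, doxycycline-suppressed signal points to tTA.

Next, compare never-treated and treated vector-bearing cells at 0, 24 and 48 hours. Subtract GAPDH Ct from transgene Ct to obtain ΔCt, then compute 2^(untreated ΔCt − treated ΔCt). I expect abundant untreated transcript and a ratio near one, although that ratio is a mechanistic prediction you need to check. Such a result means you have no off state, whatever serum you use.

In that case, move the construct to a tTA-free host and verify that washout shuts it off promptly. Then fit the natural log of baseline-subtracted abundance against time after shutoff. The slope is −k, and the half-life is ln(2)/k.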